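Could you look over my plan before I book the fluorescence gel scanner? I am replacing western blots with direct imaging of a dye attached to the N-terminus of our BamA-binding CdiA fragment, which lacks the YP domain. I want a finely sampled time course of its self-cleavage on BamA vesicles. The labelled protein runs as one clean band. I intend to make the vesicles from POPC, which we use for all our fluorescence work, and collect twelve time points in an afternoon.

Change the lipid to DMPC before you book. Unsaturated PCs such as POPC are not expected to support cleavage, and a better detector cannot recover a product that never forms. E. coli polar extract will not rescue you either. Although BamA folds barrels in it, CdiA seems to use BamA only as a dock and then insert itself. The useful range is saturated C10 to C14 PC, with C14 best.

Reconstitute at about 600 DMPC molecules per BamA by diluting out the detergent, pelleting and briefly sonicating. Make empty vesicles alongside. Add 1 µM CdiA, freshly diluted from urea, to about 2.5 µM BamA, and spread your samples over four hours. Keep the block at 25 °C, because DMPC melts only about a degree lower.

For each lane, divide the cleaved band's fluorescence by the sum of the cleaved and intact bands. Expect around 70% or more with BamA and only about a tenth without it. The dye's effect is unknown, so blot one reaction with undyed, tagged protein to confirm similar behaviour.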